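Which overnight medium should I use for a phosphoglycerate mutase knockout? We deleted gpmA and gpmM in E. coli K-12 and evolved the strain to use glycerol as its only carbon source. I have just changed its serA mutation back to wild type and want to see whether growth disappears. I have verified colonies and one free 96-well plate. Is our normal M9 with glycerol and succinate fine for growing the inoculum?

I would swap the glycerol for xylose. Your revertant still has all its other adaptations and may be a single mutation from exploiting glycerol again. An overnight containing glycerol rewards such mutants, even though succinate lets the rest grow too. You would then pipette them into your assay and might wrongly dismiss serA.

Use M9 with 40 mM succinate and, as a first guess, 5 to 10 mM xylose, which also enters above your block. Keep glycerol out of the plates too. Grow about eight overnights from different colonies, and treat the evolved parent identically.

Wash three times in carbon-free M9 (6,000 × g, three minutes), then inoculate 20 mM glycerol at OD600 0.01. Add succinate to some wells as a viability check, and watch individual curves for five days or longer.

Flat but viable revertants beside a growing parent support necessity. Scattered lags call for sequencing the entire gene.

This medium choice rests on one enolase-deficient background, so spend some spare wells checking that it limits escape and preserves the parent's phenotype in yours.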